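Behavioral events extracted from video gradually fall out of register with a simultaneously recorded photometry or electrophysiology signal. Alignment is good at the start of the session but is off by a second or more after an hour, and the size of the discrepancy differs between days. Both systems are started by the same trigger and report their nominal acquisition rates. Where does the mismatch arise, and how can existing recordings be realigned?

The mismatch most likely comes from calculating time as frame number divided by nominal frame rate. A shared trigger aligns only the start, after which each system keeps its own time. One second per hour is about 280 parts per million, more than the tens expected from ordinary crystal clocks, so with the daily variation I'd suspect dropped frames first.

Plot the intervals between the original frame timestamps, and the offset between any events visible in both recordings.

- Dropped frames produce doubled intervals, skipped frame counter values and stepwise growth in the offset, with video events appearing progressively early. Restore each frame to its actual time and leave the gaps as missing data.
- An incorrect nominal rate or clock drift produces a steadily growing offset. Treating 29.97 fps as 30, for example, costs 3.6 seconds per hour. Fit signal time as a linear function of video time, separately for each session.
- A variable frame rate, often from auto-exposure or computer load, produces irregular intervals. Use per-frame timestamps mapped onto the recording clock. You can extract them with ffprobe, although some files store artificially uniform times, so camera logs are better.

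Also check the neural sample count and exact sampling rate, since a rounded rate or lost samples can cause the same problems.

Without timestamps, use shared events such as cue lights, reward deliveries or handling artifacts as anchors and interpolate between them. Hold a few back to check the fit, aiming for about one frame of error. Don't align on the neural response you are studying, because that is circular. If you have only a common start and stop, stretch the timeline linearly, but avoid claims about subsecond timing, since drops may have been clustered.

For future sessions, record the camera's exposure pulses on the neural system, and put an LED in view driven by logged pulses at random intervals of 5 to 15 seconds. The irregular pattern makes matching unambiguous even when frames are lost.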